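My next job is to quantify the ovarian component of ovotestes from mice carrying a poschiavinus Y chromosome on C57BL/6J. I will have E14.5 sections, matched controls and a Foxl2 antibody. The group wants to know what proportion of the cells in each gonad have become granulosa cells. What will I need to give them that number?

Ordinarily I would call every Foxl2-positive cell granulosa, but that can include supporting-like cells. These expand and gain Foxl2 in XY Znrf3-null C57BL/6J gonads, though expansion is not established in my model. I will run Foxl2/Pax8/Sox9 RNAscope on a few ovotestes and controls, verify that weak Pax8 exceeds negative-control background, and count how many supposed granulosa cells carry any. Pax8 cannot settle identity, so I will call my counts marker-defined. If too few carry it to change our conclusion, the usual count stays. Otherwise, I will try co-staining everything and reporting both groups separately.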